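When an experiment misbehaves, how long do you wait before questioning the stock?

In fruit flies, a mutant can seem remarkably long-lived because the ordinary flies beside it are unwell, probably with a gut virus that persists in their vials. You can run cohort after cohort and get the same misleading gap.

In laboratory E. coli, an imported system for attaching sugars to proteins can seem feeble because leftover host genes get in its way. Nobody is sure how, but deleting them helps greatly. Both times, something that came with the organism is blamed on what we're testing.

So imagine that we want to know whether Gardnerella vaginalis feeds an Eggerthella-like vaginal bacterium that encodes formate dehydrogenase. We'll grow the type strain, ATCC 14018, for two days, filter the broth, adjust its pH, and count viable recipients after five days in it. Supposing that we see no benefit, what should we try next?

You could add replicates or concentrate the broth. But the donor is our unexamined stock, and its own failing could have us declare that these species don't cross-feed.

And we know of a failing. ATCC 14018 makes no detectable formate, the likely reason being a premature stop codon in its pyruvate formate-lyase gene. Here the analogy bends: the flies and E. coli need something removed, while this strain lacks something. So change donors, whatever the type strain's standing.

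Take UPII 315-A, which secretes formate as other Gardnerella do. Verify its genes for the lyase and its activating enzyme, and measure formate in triplicate at 48 hours against blank medium. Then repeat the transfer, comparing formate in inoculated and mock-inoculated filtrate. Test the growth benefit separately, by viable counts with and without 20 mM formate.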